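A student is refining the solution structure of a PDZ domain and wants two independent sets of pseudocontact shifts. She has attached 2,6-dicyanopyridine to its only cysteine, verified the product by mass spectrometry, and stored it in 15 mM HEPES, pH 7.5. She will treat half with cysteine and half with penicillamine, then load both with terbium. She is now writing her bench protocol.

**1. Which step must she get right?**

She must supply **both 300 mM NaCl and 0.5 M aminothiol** during condensation, adding the salt explicitly because her stock has none. Each reaction also contains 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, and runs for 30 minutes at pH 7.5 and 25 °C.

**2. Why not use a few millimolar aminothiol and wait?**

That expectation comes from faster cyanopyridine reactions. Here, a night in 10 mM cysteine is likely to give no addition without salt and a single addition with it. Charge screening is a possible but untested explanation, and how strongly her domain depends on salt is uncertain. Mass time courses at several concentrations would tell her.

**3. When is each sample ready for terbium?**

Relative to untagged protein, the cysteine product must be 335 Da heavier and the penicillamine product 391 Da heavier. Only then should she remove the salt. She adds 6850 or 5400 M⁻¹ cm⁻¹, respectively, to the extinction coefficient at 280 nm and titrates about 0.6 ions per tag.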